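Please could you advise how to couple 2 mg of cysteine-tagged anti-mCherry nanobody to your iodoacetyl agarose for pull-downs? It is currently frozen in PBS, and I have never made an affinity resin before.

Reduce the nanobody, desalt it and couple it to about 1 mL of settled resin at pH 8.5. The iodoacetyl groups form a permanent bond with the cysteine tag.

Thaw the protein, spin out any precipitate and add 2 mM neutral TCEP for 30 minutes at room temperature. Desalt promptly into coupling buffer (50 mM Tris, 5 mM EDTA, pH 8.5), aiming for 1 to 2 mL, and measure the A280. Avoid DTT and mercaptoethanol, which compete for the resin.

Wash 2 mL of 50% slurry with 10 mL of coupling buffer and add the nanobody immediately. Rotate for an hour at room temperature in the dark, never letting the beads dry. Collect the flow-through and first wash to estimate unbound protein. Released iodide can inflate UV readings, so a gel against the input is a useful check. If most remains unbound, reduce it again and use fresh resin.

Block with fresh 50 mM cysteine in coupling buffer for 45 minutes, then wash with 10 mL each of 1 M NaCl and PBS. Store at 4 °C in PBS with 0.02% azide, without freezing.

Start with 10 to 20 µL of beads per pull-down for an hour at 4 °C, eluting in hot SDS sample buffer. Block some unused resin with cysteine too, as your background control. If the nanobody couples well but captures mCherry poorly, one possibility is that TCEP also opened its internal disulfide, letting those cysteines attach to the resin. To check, compare a small batch reduced for 15 minutes on ice.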